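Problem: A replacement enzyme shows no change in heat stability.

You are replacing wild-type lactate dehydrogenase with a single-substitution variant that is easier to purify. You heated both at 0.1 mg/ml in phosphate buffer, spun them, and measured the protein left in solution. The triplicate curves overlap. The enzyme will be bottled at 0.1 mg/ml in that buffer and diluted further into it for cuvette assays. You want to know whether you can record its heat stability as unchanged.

The usual approach is to compare midpoints in buffer alone, and its flaw is that it can miss a defect that appears only among densely packed macromolecules. That matters when the question concerns a protein in cells, where crowding favours self-association. Such a question calls for heating both proteins with and without a crowder, such as 30% Ficoll.

This enzyme, however, will be stored and used in dilute phosphate buffer. It will meet no crowding, and you have already tested the solution that goes into the bottle. Go ahead with the ordinary analysis.

Express each reading as a percentage of the same protein's unheated control. Fit each curve to find T50, the temperature at which half remains soluble. Subtract the wild-type T50 from the variant T50 and calculate a confidence interval. If that interval excludes any drop large enough to matter for the product, record that heat stability is comparable in this formulation. State the buffer, protein concentration and heating time alongside the result.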